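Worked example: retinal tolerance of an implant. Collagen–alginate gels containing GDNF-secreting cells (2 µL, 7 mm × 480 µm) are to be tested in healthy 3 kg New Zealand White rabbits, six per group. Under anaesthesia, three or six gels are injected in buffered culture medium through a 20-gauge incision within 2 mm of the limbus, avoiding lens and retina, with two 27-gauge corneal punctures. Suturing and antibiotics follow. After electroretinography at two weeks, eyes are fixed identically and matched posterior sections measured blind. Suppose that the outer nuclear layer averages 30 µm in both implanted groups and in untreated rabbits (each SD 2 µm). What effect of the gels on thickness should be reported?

For three matching means to give the wrong answer, a real effect would have to be either cancelled or missed by the measurement.

Cancellation could arise from the procedure, which untreated rabbits do not undergo. Surgery or injected medium might swell the outer nuclear layer while the gels thin it. However, the swelling would need to persist for two weeks, amount to several micrometres and match the loss at both three and six gels. The entry sites are far from the posterior retina, buffered medium is diluted and cleared, and the gels total only 6 or 12 µL in roughly 1.5 mL of vitreous. Such a coincidence is unlikely. A sham group would help to assign a cause if thickness had changed, but there is no change to assign.

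Alternatively, the sections could miss a patch of damage near the incision or beneath a settled gel. Identical fixation and blind measurement would not reveal an injury outside the sampled area. That limits the claim to the posterior retina, but does not undermine it, since widespread photoreceptor loss from a diffusible product should appear there.

With six animals per group and an SD of 2 µm, the standard error of each difference is about 1.15 µm. The 95% confidence interval is therefore roughly ±2.5 µm, or about 8% of the layer.

The report should state that implanting three or six gels produced no detectable change in posterior outer nuclear layer thickness at two weeks, with an estimated difference of 0 µm from untreated eyes and an interval of about −2.5 to +2.5 µm. This supports short-term structural tolerance of the gels and their delivery in healthy rabbits, with function judged separately from the electroretinograms.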